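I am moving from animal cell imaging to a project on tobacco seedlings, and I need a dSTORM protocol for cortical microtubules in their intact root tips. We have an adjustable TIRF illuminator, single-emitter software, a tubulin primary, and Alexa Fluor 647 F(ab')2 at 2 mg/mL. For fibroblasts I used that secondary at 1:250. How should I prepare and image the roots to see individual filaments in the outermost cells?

The biggest change is to use far less secondary. Your 1:250 is 8 µg/mL, which in roots can leave no recognizable filaments. Because the wall restricts TIRF, you illuminate more depth and collect out-of-focus dye fluorescence as well as autofluorescence. Some dyes are always on, so densely coated bundles also give overlapping spots that your software misplaces.

1. Fix the roots and digest their walls lightly. Treat with 1 mg/mL sodium borohydride for 20 minutes to lower autofluorescence.

2. Apply the primary at about 1 µg/mL to every sample, then wash.

3. Dilute your secondary serially to 1:5,000, 1:20,000, 1:50,000 and 1:100,000, giving 0.4, 0.1, 0.04 and 0.02 µg/mL. If roots are scarce, begin with 0.04. Incubate for three hours at 37°C, wash and postfix.

4. Mount in switching buffer with beads for drift correction. Set the beam just below the critical angle and record 20,000-30,000 frames near 20 Hz, with blinks spanning two to three frames.

5. Calculate precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the point spread function's standard deviation, a is pixel size, N is photons per event, and b is background noise in photons per pixel. The second term can dominate in roots, so retain it.

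6. Adopt the dilution with the smallest σ that still draws continuous filaments, however dim it looks by confocal. Dilute more if you see haze or overlap. Sparse blinks along broken filaments point to overdilution or damage.

7. Align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both may approach 40 nm, with single microtubules appearing 50-60 nm wide.

I would expect 0.04-0.1 µg/mL to be close. However, the supporting evidence is narrow, comes from Arabidopsis, and is not consistent across labs, so let the tobacco series decide.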